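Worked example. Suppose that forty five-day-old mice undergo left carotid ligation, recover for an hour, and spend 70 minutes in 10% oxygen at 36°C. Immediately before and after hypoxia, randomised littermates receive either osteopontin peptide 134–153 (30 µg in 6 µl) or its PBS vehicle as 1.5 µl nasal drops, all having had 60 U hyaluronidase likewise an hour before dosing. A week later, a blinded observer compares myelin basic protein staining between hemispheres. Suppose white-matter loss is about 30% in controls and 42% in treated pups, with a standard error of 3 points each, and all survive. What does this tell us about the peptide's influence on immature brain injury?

Let's put the numbers up first. Treated pups lose 12 percentage points more white matter, and the standard error of that difference is about 4.2, giving a 95% interval of roughly 3 to 21 points. Everyone survived, so selective death cannot explain it. Now suppose we blame the peptide and turn out to be wrong. Where could we have slipped?

We might suspect the nose. Drops can obstruct a pup's breathing, and doing that just before hypoxia could deepen the insult. But controls received the same volume, handling and hyaluronidase, so the peptide solution itself would have to obstruct or irritate appreciably more. At 5 mg/ml, a 20-residue peptide is roughly 2 mM, which adds little to the osmolarity or viscosity of PBS. Raising injury by two-fifths that way is unlikely.

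What the vehicle cannot reveal is something else in the peptide vial, such as residual trifluoroacetic acid or endotoxin. Endotoxin does sensitise the immature brain to hypoxia-ischaemia, but chemically synthesised peptides normally carry very little, and only part of a nasal dose is absorbed. A few millimolar counterion in 6 µl is also a tiny systemic dose. Checking the solution's pH and endotoxin is easy, but nothing here points to either.

We should also look at our denominator, since the opposite hemisphere sees both hypoxia and peptide. To turn 30% loss into 42% by itself, its myelin staining would have to rise by about a fifth with no matching rise on the injured side. That is a strained explanation, and the raw values would show it.

So we read this as evidence that intranasal osteopontin 134–153, at this dose and timing, worsens white-matter injury in five-day-old mice, by about 40% in relative terms. A scrambled peptide would test sequence specificity, and intracerebroventricular dosing would test whether it acts directly in the brain.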